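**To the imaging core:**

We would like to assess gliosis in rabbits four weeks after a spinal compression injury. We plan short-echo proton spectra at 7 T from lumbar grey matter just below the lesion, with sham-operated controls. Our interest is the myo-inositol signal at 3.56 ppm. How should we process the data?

**Reply:**

One frequency would be carrying the whole identification, and compounds that coincide on a measurement tend to be booked as the expected one. In chromatography, for instance, a lengthened sugar chain can emerge with its starting material and pass for unreacted. Here, glycine could pass for myo-inositol and exaggerate your glial marker.

Glycine appears to dominate that peak in mouse lumbar cord, where an increase in autoimmune encephalomyelitis is probably glycine and does not prove gliosis. For injured rabbits, we can only suspect a similar overlap. Start with both metabolites in a basis simulated for your sequence, fit to 4.2 ppm, and check whether omitting glycine spoils the fit at 3.45–3.65 ppm. If myo-inositol's Cramér-Rao bounds mostly exceed 15%, leave its change undetermined. Establish gliosis by staining.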